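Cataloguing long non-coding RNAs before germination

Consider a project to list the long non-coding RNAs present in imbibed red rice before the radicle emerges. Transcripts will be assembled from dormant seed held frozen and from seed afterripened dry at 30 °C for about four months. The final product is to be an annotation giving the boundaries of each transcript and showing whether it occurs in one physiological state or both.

Fully germinable seed does not always yield high-scoring RNA. In at least one deeply dormant red rice, warm afterripening lowers the RNA Integrity Number (RIN) of imbibed seed from roughly 8–9 to 6–7. A conventional quality filter could thus strip the catalogue of every transcript peculiar to afterripened seed.

Settle sample acceptance before assembly. Agree with the sequencing provider that scores near 6 are admissible, and make trial extractions of both imbibed lots together. Where a difference appears, process spare powder of each by another procedure designed for starchy material. If this restores the score, use it throughout with the customary filter. If the afterripened lot alone stays low, retain it, since such RNA can yield about as many detected transcripts as dormant RNA.

Use one library protocol and one input mass, then compare transcript totals, dominant transcripts and clustering. Individual transcripts may still be biased, so examine coverage along any that appear shortened or confined to one state.

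Where the difference persists, build the catalogue from both lots, and record in the annotation that RIN is confounded with dormancy status.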